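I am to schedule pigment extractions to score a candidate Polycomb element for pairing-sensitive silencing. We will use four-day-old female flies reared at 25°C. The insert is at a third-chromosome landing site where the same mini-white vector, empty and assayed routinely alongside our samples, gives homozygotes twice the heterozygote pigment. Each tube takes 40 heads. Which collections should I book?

My schedule depends on an expected value, the yield from two unsilenced copies. When such a value is imposed wrongly, its error lands in whatever is being estimated. Brain perfusion MRI overstates grey matter flow in this way when it sets the signal from nearby fluid to zero.

Mini-white alone can far more than double at some sites, so assuming two could hide silencing. But that needs a baseline that differs from two, and ours is measured at two, with this vector, at this site, under our conditions.

So I can score against a doubling. I'll book matched collections of test heterozygotes and homozygotes, and divide their heterozygote/homozygote pigment ratio by the empty vector's 0.5.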